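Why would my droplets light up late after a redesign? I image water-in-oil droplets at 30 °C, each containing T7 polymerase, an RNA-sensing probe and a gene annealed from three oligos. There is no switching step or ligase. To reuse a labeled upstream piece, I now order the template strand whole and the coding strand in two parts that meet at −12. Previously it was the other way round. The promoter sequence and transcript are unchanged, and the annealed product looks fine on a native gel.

Your droplets brighten as RNA accumulates, and its production rate depends on which promoter strand is broken. Your redesign moved the −12 nick into the coding, or non-template, strand. Expect that to roughly double response times at 30 °C, even with perfect annealing. A template nick performs nearly like an unbroken promoter.

Make the coding strand continuous again, and put the labeled upstream piece on the template side. Evidence for the exact factor is limited, so compare early slopes for both versions and an intact control in your droplets, using one enzyme batch.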